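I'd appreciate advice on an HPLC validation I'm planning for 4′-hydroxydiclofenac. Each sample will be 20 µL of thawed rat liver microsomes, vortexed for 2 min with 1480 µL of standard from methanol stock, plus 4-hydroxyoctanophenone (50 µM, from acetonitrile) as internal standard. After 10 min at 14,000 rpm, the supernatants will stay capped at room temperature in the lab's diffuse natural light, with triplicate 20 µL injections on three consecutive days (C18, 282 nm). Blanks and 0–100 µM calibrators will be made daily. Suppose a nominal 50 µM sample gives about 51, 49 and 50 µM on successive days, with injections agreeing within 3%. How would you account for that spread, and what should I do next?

The first thing I'd consider is loss on the bench, since diclofenac derivatives are light-sensitive and the hydroxylated ring can oxidise to a quinone imine. However, your microsomes are diluted 75-fold with no added NADPH, so enzymatic turnover should be negligible, and diffuse indoor daylight contains little of the ultraviolet this compound absorbs. Against fresh calibrators, degradation would also give a progressive fall. Your values fall and recover, ending only 2% below the start. A loss of even 5% a day would have left about 46 µM.

Matching loss of internal standard could conceal a decline, but two quite different compounds would have to disappear at nearly the same rate. That is unlikely, and the raw peak areas you already collect would show it.

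Your three values have a mean of 50 µM and a standard deviation of 1 µM, giving a between-day CV of 2%. That is comparable to your injection agreement, and about what pipetting, integration and a new calibration line each day would produce.

I'd therefore attribute the spread to ordinary analytical variation, with no evident loss over roughly 48 hours under your storage conditions. Carry on with the validation, using independently prepared low, middle and high QC samples to establish accuracy and precision across the range, along with recovery, carryover and the quantification limit. These results give you no reason to change how you store the supernatants.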